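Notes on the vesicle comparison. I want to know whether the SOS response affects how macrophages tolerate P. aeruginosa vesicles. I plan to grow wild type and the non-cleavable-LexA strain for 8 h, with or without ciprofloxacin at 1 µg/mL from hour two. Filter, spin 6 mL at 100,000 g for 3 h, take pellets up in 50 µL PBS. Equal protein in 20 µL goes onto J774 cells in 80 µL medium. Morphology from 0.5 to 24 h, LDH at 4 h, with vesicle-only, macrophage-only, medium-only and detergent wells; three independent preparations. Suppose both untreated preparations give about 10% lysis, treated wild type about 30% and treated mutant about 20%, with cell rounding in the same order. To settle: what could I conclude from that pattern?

The pellets are not washed, so some ciprofloxacin will reach the macrophages with the treated preparations. Could the drug account for the extra lysis? Even if the whole 50 µL resuspension were as concentrated as the culture, at 1 µg/mL, the fivefold dilution into the well would leave 0.2 µg/mL. The real figure from leftover liquid will be lower. Harming mammalian cells generally takes roughly tens to hundreds of µg/mL, often over a day or more. Some drug may travel inside vesicles, but the entire 6 mL contains only 6 µg, and most of that will be discarded with the supernatant. Carryover is far too small to explain lysis at 4 h. Both treated strains also receive the same dose, so it offers no good explanation for the gap between them.

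The pattern can therefore be read as a difference in the vesicle preparations. Without ciprofloxacin, both strains give about 10% lysis, so blocking LexA cleavage has no evident effect on baseline toxicity. Treatment adds about 20 percentage points in the wild type and about 10 in the mutant. Because protein input is matched, these are differences in toxicity per unit protein, and do not simply reflect a greater yield. Rounding in the same order supports the LDH result with a separate readout.

Provided the ordering holds across the three preparations, I could conclude that macrophages tolerate vesicles from ciprofloxacin-treated cultures less well, and that the SOS response contributes to this. Roughly half of the increase depends on LexA cleavage, while the remainder arises without it. The comparison to test is the strain-by-treatment interaction, using each independent preparation as one replicate and expressing background-corrected LDH release relative to the detergent wells.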